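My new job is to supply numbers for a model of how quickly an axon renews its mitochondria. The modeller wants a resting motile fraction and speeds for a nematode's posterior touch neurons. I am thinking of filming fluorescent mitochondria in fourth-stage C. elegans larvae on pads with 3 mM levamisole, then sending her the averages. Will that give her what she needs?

Her renewal estimate would inherit my paralytic. That dose makes about twice as large a share of these mitochondria move as under drug-free membrane restraint, even with mounting unchanged, and it probably reduces anterograde speed.

I need undrugged larvae under a flexible PDMS membrane, with pressure, axon region and movement cutoff held constant. For each animal I'll compute moving over total, keeping the two directional speeds separate. Compression might suppress some movement. I'll send her the drug-free values, labelled with the restraint conditions, as the model's baseline.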